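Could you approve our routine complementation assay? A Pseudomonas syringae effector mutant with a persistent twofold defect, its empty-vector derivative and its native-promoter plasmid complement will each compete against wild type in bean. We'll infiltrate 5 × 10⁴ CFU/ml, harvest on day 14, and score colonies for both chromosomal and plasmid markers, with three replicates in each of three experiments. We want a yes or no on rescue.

Most people would worry about plasmid loss, but scoring both markers will reveal any. What caught my eye was the single reading, since a cutoff suited to brisk responses makes sluggish ones look like failures. A dye that reaches the vacuole of growing yeast in half an hour, for example, needs hours once growth stops. Plasmid rescue can be similarly tardy, being absent on day 4 and incomplete on day 7.

That error requires sampling before the slow response is due. At your dose in bean, day 14 is already far into the plateau, where delayed rescue can look complete, and your mutant's defect persists for comparison. Run it as planned, and compare the complemented strain's competitive index with the mutant's and with 1.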